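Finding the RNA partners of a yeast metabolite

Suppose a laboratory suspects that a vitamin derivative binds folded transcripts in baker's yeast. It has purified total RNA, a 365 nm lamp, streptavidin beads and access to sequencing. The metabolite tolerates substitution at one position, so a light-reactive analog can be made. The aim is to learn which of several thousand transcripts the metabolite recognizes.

The usual design combines ligand, diazirine and desthiobiotin in one molecule, but the tag or its linker can associate weakly with unrelated RNA. Irradiation fixes these encounters covalently, so washing cannot remove them, and the background may conceal the target in sequencing. Such a probe can still pass a competition test, because its ligand continues to bind properly.

The remedy is to keep the tag out of the irradiated sample. Crosslink refolded RNA with a probe bearing a compact terminal alkyne, then precipitate it. Attach desthiobiotin azide (0.1 mM) with CuSO₄ (0.5 mM), THPTA (2.5 mM) and ascorbate (5 mM) for one hour at 37 °C. Precipitate again, denature and capture. Losing about half the material is an acceptable price, even for scarce samples.

Process a matched diazirine-alkyne lacking the metabolite identically, and test triplicate libraries against it. Support for this design is limited to a single bacterial riboswitch and its ligand, so verify by RT-qPCR that the control recovers very little yeast RNA.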